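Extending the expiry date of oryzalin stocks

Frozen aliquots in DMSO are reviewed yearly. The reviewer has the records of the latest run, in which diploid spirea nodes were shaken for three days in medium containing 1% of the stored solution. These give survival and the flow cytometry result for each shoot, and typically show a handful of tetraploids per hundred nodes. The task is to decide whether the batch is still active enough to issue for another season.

Tetraploids in these records can come from active oryzalin or from being shaken with DMSO, which sometimes doubles chromosomes unaided. That background is poorly characterised, but a few percent would let a dead batch pass.

1. Run the stored batch beside DMSO alone, matching clone, solvent level, shaking, duration and subcultures, so that only the drug differs. Include fresh oryzalin to show that the assay responds.
2. Use equal groups, aiming for at least 60 survivors each. Zero polyploids among n shoots only excludes rates above roughly 3/n.
3. Measure ploidy in one shoot per survivor in every group, because control survival says nothing about background doubling. Check source shoots for existing mixoploidy.
4. Subtract the DMSO-only tetraploid yield from each drug yield, with confidence intervals and Fisher's exact test. Only the excess demonstrates activity.
5. Extend the date if the stored batch clearly exceeds DMSO alone and performs comparably to fresh drug. If neither exceeds DMSO, the assay is uninformative, so repeat it at higher concentrations.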